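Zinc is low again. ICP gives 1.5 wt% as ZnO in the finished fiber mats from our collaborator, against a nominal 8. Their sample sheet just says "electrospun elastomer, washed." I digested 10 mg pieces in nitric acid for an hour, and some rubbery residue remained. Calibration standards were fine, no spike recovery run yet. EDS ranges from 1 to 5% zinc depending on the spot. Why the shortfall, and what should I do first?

Incomplete digestion is my best bet. ZnO dissolves readily in nitric acid, but particles sealed inside that rubbery residue never meet it.

First, digest the residue completely if you kept it, along with three fresh 10 to 20 mg pieces from different areas. Ask what the polymer is, or run ATR-FTIR, because that decides the method. Most organic elastomers yield to about 8 mL of nitric acid in a microwave digester at 200 to 220 °C for 30 minutes. Without one, ash nonhalogenated polymers slowly to 500 to 550 °C, hold for four hours, and dissolve in nitric acid. Silicone leaves silica that can trap zinc, so send it to a lab equipped for HF digestion. Include a blank and a predigestion spike, though good spike recovery won't prove that embedded zinc was released.

If zinc stays low, suspect washing losses, especially if the wash was acidic or removed a sacrificial polymer carrying the ZnO. Request unwashed mat and wash liquid. Dissolved zinc in the liquid calls for a shorter, neutral wash. If the ZnO was in a sacrificial shell around silicone, most leaves with the shell even at higher loadings, and the fibers can fuse. In that case, have them spin without ZnO, cure and wash, then attach it from an isopropanol dispersion under UV light.

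If unwashed mat is also low, ZnO probably settled in the syringe, which calls for better dispersion and shorter runs. Your EDS scatter fits clumping, but spot readings on fibers can't establish bulk content. Also confirm that the nominal 8% means ZnO relative to total dry solids.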